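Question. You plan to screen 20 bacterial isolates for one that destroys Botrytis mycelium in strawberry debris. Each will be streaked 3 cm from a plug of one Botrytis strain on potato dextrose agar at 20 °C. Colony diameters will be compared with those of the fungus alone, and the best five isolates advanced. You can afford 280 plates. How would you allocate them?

Model answer. Replication depends on what must be measured, and this plan measures growth in order to select for death. Size records how far something expanded, whether or not it remains alive. A small colony may resume growing when its neighbour is removed, while a large one may have died after spreading.

Spending every plate on diameters could therefore give a precise ranking that favours temporary suppressors and discards killers. Whether these bacteria behave that way is only a suspicion, which a regrowth test would settle.

I would add a second Botrytis strain, since killing can be strain-specific, and a non-antagonistic bacterium, since even an inactive neighbour can reduce growth. With the fungus-only control, that makes 22 treatments. Two strains in triplicate require 132 plates, and I would reserve another 132 for replating.

After measuring diameters, before controls reach the rim, I would move an equal plug of mycelium from the same position on every plate to fresh agar, avoiding the streak. Once control plugs had grown well, I would express regrowth as a percentage of theirs, flagging any plug that yielded bacteria, because continued suppression could mimic death. Priority would go to isolates that abolish or sharply reduce regrowth of at least one strain and inhibit the other more than the inactive bacterium does.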